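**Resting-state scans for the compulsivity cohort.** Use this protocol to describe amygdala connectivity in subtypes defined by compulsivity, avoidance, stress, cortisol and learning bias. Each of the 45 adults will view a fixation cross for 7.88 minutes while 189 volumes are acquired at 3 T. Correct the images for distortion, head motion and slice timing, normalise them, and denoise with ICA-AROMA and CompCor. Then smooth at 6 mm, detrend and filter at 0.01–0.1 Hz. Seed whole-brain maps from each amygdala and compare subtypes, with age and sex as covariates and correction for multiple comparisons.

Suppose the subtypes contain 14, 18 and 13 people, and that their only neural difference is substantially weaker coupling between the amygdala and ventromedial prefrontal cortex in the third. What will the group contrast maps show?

The quantity of interest begins as slow, shared blood-oxygenation fluctuations in the amygdala and ventromedial prefrontal cortex (vmPFC). Some signal is lost at acquisition, because both regions lie near air spaces, and distortion correction restores displaced signal but cannot recover dropout. Erasing the contrast would require losing most of the seed or affected cortex. At 3 T, severe loss is usually concentrated along the orbital surface, leaving much of both regions measurable, as the coverage masks can confirm.

The timing implies one volume every 2.5 seconds, which captures frequencies up to 0.2 Hz and covers the retained band. ICA-AROMA removes motion-like components, while anatomical CompCor removes white-matter and fluid signals, so most local grey-matter coupling survives. Smoothing mixes in neighbouring tissue and dilutes it somewhat. Detrending and filtering then discard drift and faster noise while keeping the fluctuations being correlated.

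Residual motion could add a false difference if one subtype moves more. However, to cancel or rival a substantial neural effect after realignment and both denoising steps, the imbalance would have to be marked. Nothing given suggests that, and comparing framewise displacement across subtypes would reveal it.

The last loss occurs at thresholding. With 13 people against 32, a standardised difference of roughly 1.1 reaches a typical cluster-forming threshold about half the time, and pairwise contrasts need slightly more. A substantial deficit can therefore survive at its core while its margins disappear.

The maps will most likely show a vmPFC cluster of weaker amygdala connectivity in the third subtype relative to the other two, with no reliable difference between the first and second. The cluster will probably be smaller than the truly affected area, especially ventrally, and may not survive correction for every seed and pairwise comparison.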